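The program FTMap is meant to find drug-binding pockets by counting where simulated small molecules gather on a protein. Its usual cutoff comes from soluble proteins and rejects many real pockets in membrane receptors, probably because rival sites attract the limited probes and each pocket's share is divided among neighbouring spots.

Whenever a kind of true case tends to score low, a universal threshold singles it out for loss.

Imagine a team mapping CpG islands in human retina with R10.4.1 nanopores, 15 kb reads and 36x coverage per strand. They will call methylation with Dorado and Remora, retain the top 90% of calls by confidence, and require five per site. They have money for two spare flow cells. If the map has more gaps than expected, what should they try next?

Here too, one threshold judges everything. The counterparts of the receptor pockets are CpGs that probably puzzle the caller in almost every read. These appear to be largely unmethylated, so the map may overstate methylation, and the spare flow cells may just supply more rejected calls.

A 10% discard can by itself leave roughly 10% of island sites with fewer than five calls at this depth. The team should therefore sort the gaps, separately for islands and other contexts, into sites that never had five calls and sites that lost them to filtering. More sequencing suits the first group. For the second, they should try a looser threshold or a different caller, checking rescued sites against bisulfite data before trusting them.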